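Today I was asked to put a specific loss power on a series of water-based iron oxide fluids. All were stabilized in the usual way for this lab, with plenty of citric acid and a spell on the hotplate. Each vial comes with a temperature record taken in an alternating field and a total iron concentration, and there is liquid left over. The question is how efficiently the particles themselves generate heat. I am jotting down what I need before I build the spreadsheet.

Only the iron in magnetically ordered cores contributes appreciably to heating, and those same cores give a fluid its spontaneous moment. Complexes and minute fragments released by warm citric acid contribute little to either, although an iron assay includes them all. They can easily account for half the iron. The concentrations on these labels could thus halve my answers, and I should get my masses from the moments instead.

So my first column will be m₀. For every vial, I need a known volume sealed, frozen near 250 K and measured out to around 5 T. I subtract holder and water, fit the linear tail and read off where the fit meets zero field. Simply taking the top point would let the paramagnetic iron back in.

The next column is σ, the magnetization per mass of bare core. I need post-treatment electron micrographs to choose it. At 7–8 nm I would use about 50 A·m²/kg, well below bulk. Any percentage error here passes straight into the loss power, so I will propagate it.

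The magnetic oxide concentration follows as c = m₀/(σ × aliquot volume), in kg/m³ if I stick to SI. Power is the sample's heat capacity times dT/dt after background and heat-loss corrections. My answer is that power over (c × heated volume), with the mass changed to grams.

The labels become useful in the last column, F = 0.70c/(total iron concentration). I want a citrate-free dispersion of the same particles as a reference, since failing to get about one there would point to my σ or calibrations. Wherever F is small, I expect a positive slope at high field and a cold-end upturn in the field-cooled curve. Wherever it is near one, total iron would have done. I cannot assume one vial's F applies to another.

I will hand over σ, F and the field's amplitude and frequency with each value. If no magnetometer is available, I will mark the figures as per total iron and call them lower bounds on heating per gram of magnetic iron.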